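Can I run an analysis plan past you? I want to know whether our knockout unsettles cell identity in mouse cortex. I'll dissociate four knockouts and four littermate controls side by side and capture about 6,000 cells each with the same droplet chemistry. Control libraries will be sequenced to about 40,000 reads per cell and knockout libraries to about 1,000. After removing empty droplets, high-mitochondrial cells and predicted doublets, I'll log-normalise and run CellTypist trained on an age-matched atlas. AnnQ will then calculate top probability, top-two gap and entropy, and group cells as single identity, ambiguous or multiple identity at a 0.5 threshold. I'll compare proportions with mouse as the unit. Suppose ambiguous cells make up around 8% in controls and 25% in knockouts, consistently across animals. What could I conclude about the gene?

CellTypist learns from reasonably well-covered transcriptomes and relies on finding enough informative genes in each query cell. Your controls should meet that condition, but 1,000 reads will give knockout cells roughly a few hundred detected genes, against thousands in controls. Log-normalisation rescales counts without recovering missing markers. Related cortical types then become hard to distinguish, probabilities fall below 0.5, and AnnQ reports ambiguity.

Depth needs to explain only 17 percentage points, and a fortyfold difference could easily do that. Because depth tracks genotype exactly, the artefact would also repeat in every mouse. Damaged cells and doublets are lesser concerns given parallel handling and filtering, although those filters will also work less well on shallow data.

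You could conclude nothing about the gene from this result, since the likeliest explanation is sequencing depth. Sequence the knockout libraries to about 40,000 reads per cell, match UMI distributions and rerun everything from cell calling. As a quick check, downsample control reads to 1,000 per cell and see whether their ambiguity climbs towards 25%. Only an excess that persists at matched, adequate depth would support altered identity, and you should then check which cell types and markers drive it.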